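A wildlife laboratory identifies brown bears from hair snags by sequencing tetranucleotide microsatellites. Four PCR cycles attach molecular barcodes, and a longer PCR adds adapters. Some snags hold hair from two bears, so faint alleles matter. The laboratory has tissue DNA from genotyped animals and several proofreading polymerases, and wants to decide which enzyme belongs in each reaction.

Follow one template molecule. If a strand slips during copying, the product usually loses one repeat, and this n−1 stutter resembles a second bear's allele. Fidelity ratings describe base substitutions, so they cannot rank enzymes for slippage.

A slip during adapter PCR usually affects only part of a barcode family and gets outvoted. A slip during barcoding can be inherited by the whole family. Consensus therefore lowers stutter, roughly threefold, but preserves the relative gap between barcoding enzymes. Even in raw reads, the enzyme in those four cycles can matter more than the adapter enzyme.

It follows that you should vary the barcoding enzyme first, using identical single-bear DNAs and one adapter enzyme. At each locus, calculate:

Stutter proportion = n−1 reads / all assigned reads.

Repeat on consensus sequences from families of at least three reads, and choose low stutter with adequate on-target yield.

Begin with Phusion Hot Start II. SuperFi II can stutter about twice as much, although both proofread and carry DNA-binding domains. That gap is unexplained and rests on narrow evidence, so let the bear controls decide.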